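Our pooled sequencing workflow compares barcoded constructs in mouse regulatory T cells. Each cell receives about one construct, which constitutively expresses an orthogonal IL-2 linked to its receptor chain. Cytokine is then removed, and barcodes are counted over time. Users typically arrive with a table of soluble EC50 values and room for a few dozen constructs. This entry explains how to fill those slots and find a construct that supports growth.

Most people would fill the library with linker variations on their most potent ligand. That can exclude the winner, because a strong binder fused to its receptor may sit near the starved baseline while a weak one keeps signaling.

1. Spread the slots across affinities, including variants too feeble for soluble use. Evidence for the reversal is sparse, so retain potent ones for comparison.
2. Give every ligand the same set of glycine-serine and CD25-derived linkers spanning the modeled distance, since linker preferences differ.
3. Divide each barcode's frequency on withdrawal day five by its day-one frequency. This scores lasting support, though only relative to the pool.
4. Retest leaders individually against starved and fed controls, measuring reporter enrichment, Bcl-2, dye dilution, and phospho-STAT5 at 15–18 hours and day three. Include untransduced neighbors, because pooling hides cross-feeding.
5. Check Socs2, Cish and surface versus total protein in surprising dropouts, since barcodes cannot explain failure.
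6. Confirm native cytokine responses and restrict expression by lineage, because conventional T cells could also benefit.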